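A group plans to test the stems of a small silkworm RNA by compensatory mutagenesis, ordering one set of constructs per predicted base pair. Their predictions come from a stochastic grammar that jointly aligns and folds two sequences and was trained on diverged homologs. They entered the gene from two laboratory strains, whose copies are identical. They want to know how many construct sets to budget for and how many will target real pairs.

The budget depends on how the pair list arose. When stems are better conserved than loops in training data, a grammar can learn to reward unchanged positions with pairing. Identical strains earn that reward everywhere, which is the likely reason such inputs produce surplus pairs.

Let the RNA have R true pairs, and let C of the N predictions be correct. Sensitivity is S = C/R, and positive predictive value is V = C/N. It follows that the order contains N = RS/V sets, of which RS target real pairs and RS(1/V − 1) are wasted.

Relative to folding alone, identical inputs tend to preserve S while lowering V by up to around ten points. Useful sets thus stay constant while the order grows by V(single)/V(duplicate), which means paying up to about a fifth more for nothing.

The group should refold with a homolog of about 55–80% identity, or otherwise use the single-sequence grammar, and budget from that list. These sizes are thinly supported, so they should estimate S and V on comparable known structures.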